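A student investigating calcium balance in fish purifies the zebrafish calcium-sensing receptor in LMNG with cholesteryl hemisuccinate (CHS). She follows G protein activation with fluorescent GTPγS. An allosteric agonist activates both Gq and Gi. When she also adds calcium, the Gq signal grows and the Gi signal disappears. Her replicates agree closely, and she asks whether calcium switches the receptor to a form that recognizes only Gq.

**Question 1. Gq still responds, and Gi works with the allosteric agonist alone. Why is that insufficient to establish a switch?**

Answer: Those controls show that the proteins are functional. They cannot show that the receptor behaves as it would in a bilayer. Detergent, even with CHS, can remove coupling to one G protein under just one ligand condition, and it will do so in every replicate. Micelles might shift the balance of active states or destabilize the receptor, but the mechanism is unknown.

**Question 2. What should she do, and which experiment is essential?**

Answer: The essential experiment is the same comparison in lipid. To prepare, she finds the temperature that leaves half of radioligand binding after 30 minutes and chooses one well below it. She tests each G protein with neither ligand, each alone, and both, titrating to saturation. Reasonable starting conditions are 20 nM receptor with 100 nM each of heterotrimer and BODIPY-FL GTPγS, for 10 minutes at 15 °C.

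She then splits one preparation between detergent and 12% bicelles (2.8:1 DMPC:CHAPSO), runs the panel in both, and applies Dunnett's test against each environment's own ligand-free control. Last, she tests the single and combined ligands in cells carrying full-length receptor, reading IP1 for Gq and inhibition of stimulated cAMP production for Gi.

**Question 3. What may she conclude?**

Answer: Recovery of Gi activation in lipid would mean that the loss depends on the receptor's surroundings, although distinct active conformations could still exist. Continued absence in lipid and cells would support her switch. Either is possible, because the detergent effect is too sparsely documented to assume for every receptor. Until then, she should report a loss observed in LMNG/CHS that may reflect the lack of a bilayer and awaits a lipid test.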